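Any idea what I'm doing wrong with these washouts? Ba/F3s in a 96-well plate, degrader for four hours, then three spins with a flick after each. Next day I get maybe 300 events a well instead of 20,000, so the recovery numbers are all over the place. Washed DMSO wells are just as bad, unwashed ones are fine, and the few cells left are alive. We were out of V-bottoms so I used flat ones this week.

You're almost certainly flicking the cells out. Ba/F3s grow in suspension, and in a flat well they spin into a thin, loose layer that leaves with the medium. Losing three quarters at each of three flicks would take you from 20,000 to about 300. The equally empty DMSO wells and healthy survivors fit that, so I'd discard this week's recovery numbers and repeat.

Go back to V-bottoms, or borrow U-bottoms, for the washes. Spin at 400 to 500 g for three to five minutes in a swinging-bucket rotor, check for pellets, and immediately flick once, without a second shake or tapping on tissue. Resuspend in 200 µL of warm medium each time. After the last wash, move the cells to a fresh plate, where flat bottoms are fine. This also leaves behind any degrader stuck to the plastic. Include IL-3 in the recovery medium if your line needs it.

If you only have flat plates, wash a modest number of samples in microcentrifuge tubes, using 1 mL per wash and five minutes at 300 g. For a full plate, spin and slowly pipette off 150 of the 200 µL from the edge, keeping the tips off the bottom. Each round only dilutes the drug fourfold, so you'll need five or six rounds to reach at least a thousandfold dilution, and you may still lose some cells.

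Before repeating the whole experiment, take a few untreated wells through the washes and count them straight away against unwashed wells, acquiring the same volume from each. Keeping roughly 70% or more is workable. If counts are still low in V-bottoms, check that the centrifuge is set in g rather than rpm, and pipette off the supernatant instead of flicking.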